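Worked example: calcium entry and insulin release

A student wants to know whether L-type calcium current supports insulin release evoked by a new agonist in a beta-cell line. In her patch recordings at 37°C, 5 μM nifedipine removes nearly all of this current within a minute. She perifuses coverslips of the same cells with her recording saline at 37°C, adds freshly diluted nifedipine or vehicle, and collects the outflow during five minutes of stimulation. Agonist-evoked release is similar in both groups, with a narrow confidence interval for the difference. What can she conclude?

A negative result with a blocker is informative only if the channel was blocked during the assay. That becomes doubtful when a dose established in saline is transferred to culture medium, where some blockers lose much of their effect within minutes, even without serum. In such experiments, drug incubated in the medium must be tested on voltage-clamped cells before a null is interpreted.

Here, however, release was measured in the recording saline itself, at the recording temperature, with fresh drug flowing over the cells for a few minutes. The patch recordings already describe block under the conditions of the assay, so the student can keep her dose and analyze the data as usual.

She should subtract basal release, normalize to cell number, and calculate percentage inhibition as 100 × (1 − evoked release with nifedipine / evoked release with vehicle), with a confidence interval across independent cultures. Her result argues against a substantial requirement for L-type current in the acute response to this agonist. The interval shows how large an effect could have gone undetected.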